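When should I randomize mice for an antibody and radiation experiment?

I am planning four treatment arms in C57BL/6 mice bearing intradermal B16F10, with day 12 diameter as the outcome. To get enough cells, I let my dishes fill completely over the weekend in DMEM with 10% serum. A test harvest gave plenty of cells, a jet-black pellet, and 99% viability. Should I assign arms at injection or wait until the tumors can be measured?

Thaw a new vial before you inject anything. Full dishes and a jet-black pellet indicate overgrown B16F10, which forms tumors less well even at 99% viability. Randomizing would only distribute weak tumors among the arms, and small or absent control tumors leave little treatment benefit to detect.

Split the replacement at 50–60% confluence initially, and use it after three to five passages. Never let it reach 80%, about 6 × 10^6 cells per 10 cm dish. A dish seeded with 1.5 × 10^6 can get there within a day, so obtain your numbers from more dishes. Every pellet should be gray to white, and a black one means starting over.

Then randomize on day 4, after applying a previously written rule that excludes tumors under 2 mm. More than 90% of animals should exceed that size. Size the arms for untreated diameters of roughly 5–15 mm on day 12.

The color guidance rests on one laboratory's experience, so record pellet shade alongside your own control measurements.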